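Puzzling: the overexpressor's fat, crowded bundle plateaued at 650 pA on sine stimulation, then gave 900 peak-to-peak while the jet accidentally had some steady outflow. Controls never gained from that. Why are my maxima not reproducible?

Your 650 pA was probably a false plateau. The sine alone likely can't fully drive that stiff bundle, and the outflow shifted it into its working range or recruited poorly coupled rows. Controls already saturate, so they gain nothing. Even 900 may be an underestimate.

Null the flow by watching debris, then apply the offset deliberately in both groups. Keep the sine modest, since driving harder can split the rows. Give two identical bursts separated by a step toward the tallest row, starting around 100 ms and a quarter of the sine's peak drive. Increase the step cautiously while filming, until the second response stops growing. Report both currents and their ratio.

A reversible gain, absent without the step, supports this explanation, whereas a lasting change suggests damage or altered access. Check that 1 mM dihydrostreptomycin blocks the extra response to exclude artifact.

Trust a plateau only when further movement and offset add nothing. Failing that, try brief stiff-probe steps up to about 1 to 1.5 µm.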